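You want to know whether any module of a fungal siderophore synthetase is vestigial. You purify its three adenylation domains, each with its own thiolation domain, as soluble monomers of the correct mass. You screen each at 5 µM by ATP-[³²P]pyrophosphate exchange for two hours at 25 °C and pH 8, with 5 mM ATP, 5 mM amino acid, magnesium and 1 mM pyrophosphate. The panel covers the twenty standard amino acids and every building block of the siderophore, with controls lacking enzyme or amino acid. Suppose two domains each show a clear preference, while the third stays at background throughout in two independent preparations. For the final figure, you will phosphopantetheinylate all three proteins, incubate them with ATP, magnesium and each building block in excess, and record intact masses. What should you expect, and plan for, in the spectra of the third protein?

Two hours with 5 µM enzyme and 5 mM substrate is a generous screen, so ordinary sluggishness or weak binding should still have produced some exchange. A missing substrate is unlikely because the panel includes every building block. The two active domains show that the reagents work, and two preparations of soluble monomer with the correct mass argue against truncation or aggregation, though they cannot prove correct folding.

What does a domain have to do to put label into ATP? It must form the aminoacyl adenylate, release pyrophosphate, bind labelled pyrophosphate from solution and run the reaction backwards. A domain that holds its pyrophosphate tightly, or moves promptly into the thioester-forming conformation and stays there, could make adenylate and still exchange almost nothing. Longer incubation or another preparation would not necessarily help. My result therefore establishes a lack of exchange, which falls short of a lack of adenylation.

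The mass experiment asks less of the enzyme. Once the thiolation domain carries phosphopantetheine, the adenylate has an acceptor, and one forward turnover per protein is enough to shift the whole peak. There will also be no added millimolar pyrophosphate to oppose the reaction. The third protein could thus load well despite its blank screen, and a figure designed to show it as the vestigial module would then show the opposite. If the other two domains leave one of the siderophore's building blocks unaccounted for, that is the likeliest one to appear.

A dead domain remains quite possible, and I cannot put the odds much away from even. I will therefore plan for a loaded species and leave the word vestigial out until I have the spectra. I will look for the holo protein, 340 daltons above the apo form, and for a further peak heavier by the building block's mass minus 18. I will incubate the third protein separately, so that its neighbours cannot load it, and include a reaction without ATP. An ATP-dependent shift would mean the domain works, whatever the exchange assay said.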